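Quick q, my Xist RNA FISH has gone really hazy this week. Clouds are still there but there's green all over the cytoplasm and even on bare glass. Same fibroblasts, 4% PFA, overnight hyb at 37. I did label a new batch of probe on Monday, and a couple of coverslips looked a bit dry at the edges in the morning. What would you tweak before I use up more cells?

My best bet is the new probe, since green on bare glass suggests leftover free dye or sticky, overlong fragments. Drying could add to it, but should be worst at the edges.

- Clean up the probe again on a G-50 spin column and run a little on a gel. If it's nick translated, aim for about 200 to 500 bp, and digest longer or relabel if it's much larger. Dissolve it fully, spin hard for five minutes to pellet aggregates, and try half your usual amount.
- Seal the coverslips with rubber cement in a tightly closed humid chamber, and keep them wet between washes.
- Make fresh washes in case stringency has slipped. Do three five-minute washes in 50% formamide/2x SSC at 42°C, then three in 2x SSC. For oligo probes, keep your usual gentler conditions.

To check without using cells, hybridise sealed blank coverslips with the new probe, the cleaned probe, any old probe and buffer alone. Haze only with the new batch points to the labelling, while haze with buffer alone implicates the buffer or mountant. If all are clean, suspect drying. Should cleanup fail, relabel with fresh reagents.

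You may also rescue this week's coverslips, if the mountant hasn't set, by soaking them off in 2x SSC and repeating the warm washes.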